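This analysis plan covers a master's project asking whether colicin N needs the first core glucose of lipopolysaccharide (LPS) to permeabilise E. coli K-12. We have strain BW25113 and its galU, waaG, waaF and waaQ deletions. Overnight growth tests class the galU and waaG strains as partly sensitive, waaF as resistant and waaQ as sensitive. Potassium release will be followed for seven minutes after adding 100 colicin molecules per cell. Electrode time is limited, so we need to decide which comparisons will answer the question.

The natural first move is to treat ΔgalU and ΔwaaG as interchangeable glucose-free strains and run just one. Choosing ΔgalU would give the wrong answer. At this dose it releases potassium almost like wild type, whereas ΔwaaG does not respond. WaaG attaches the glucose, but GalU only supplies UDP-glucose, and its deletion can be leaky. Even 1% of a million LPS molecules would exceed our dose a hundredfold. That explanation is plausible, although the remainder needs measuring.

Growth also misleads in the opposite direction, because ΔwaaQ looks sensitive despite reduced efflux. Controls will therefore be validated on the electrode.

1. We will class waaF and waaG as backbone transferase genes, waaQ as a branch modifier and galU as a precursor supplier.
2. ΔwaaF will be the principal negative control, being resistant in both assays. ΔwaaG will test the glucose requirement. The other mutants will be treated as possible responders.
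3. Every strain will be piloted at the planned dose and duration. For five billion cells, the dose is 100 × 5 × 10⁹ / (6.022 × 10²³) moles, or 0.83 pmol.
4. Washed, mid-log cells will reaccumulate potassium for about five minutes in 6 ml at 37°C. We will avoid high salt, since 300 mM NaCl prevents LPS binding in vitro. Colicin will go in one minute after the baseline stabilises, with readings every five seconds.
5. Traces will be zeroed at addition and untreated drift subtracted. Each corrected initial slope will be divided by the parent's, across at least three independent runs. A non-responder must match its untreated control.
6. Any ΔgalU response will prompt comparison with ΔwaaG and examination of its LPS before glucose is called dispensable.

Conclusions will apply only to this dose and window. A flat ΔwaaG trace does not promise normal growth, since treated cultures can stall for hours.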